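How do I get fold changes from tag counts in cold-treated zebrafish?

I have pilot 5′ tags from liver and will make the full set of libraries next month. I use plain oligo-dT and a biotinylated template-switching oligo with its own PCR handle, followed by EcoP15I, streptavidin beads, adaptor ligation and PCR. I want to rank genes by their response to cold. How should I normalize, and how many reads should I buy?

Before budgeting, count the unfiltered pilot reads containing your oligo-dT primer's sequence in either orientation, since plain primer can create byproducts that waste reads. Make the full set with 5′ biotin-TEG on both oligos to suppress them. Poly(A) ends will then bind the beads, but without the switching handle they should not amplify exponentially. Evidence for the benefit is only qualitative, so repeat the pilot. Divide your desired mapped depth by its mapped fraction to budget reads. Calculate expression as 1,000,000 × gene tags ÷ all mapped tags, without length correction, and compare cold with control across replicates.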